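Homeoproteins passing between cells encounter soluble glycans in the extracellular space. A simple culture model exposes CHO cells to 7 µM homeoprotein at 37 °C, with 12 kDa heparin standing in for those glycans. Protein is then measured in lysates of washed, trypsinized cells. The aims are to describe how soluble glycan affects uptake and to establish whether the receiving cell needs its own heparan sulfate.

Soluble glycan cannot be represented by one concentration. Under these conditions, at least one cationic protein shows up to five times its usual recovery below 25 µg/mL heparin, reduced recovery above 50 µg/mL, and almost none at 100 µg/mL. The increase probably reflects endocytosis of large complexes. Because low doses inhibit another cationic peptide, even in large peptide excess, the curve must be measured for each protein.

Test 0, 3, 10, 28, 84 and 100 µg/mL in the model's medium, extending the range if inhibition does not appear. Reserve an inhibiting concentration above any peak for competition controls. Count an increase as transfer into cells only after confirming its location, for example by confocal imaging with surface label quenched.

The receiving cell's requirement is a separate measurement. With heparin omitted, compare normal and glycosaminoglycan-deficient CHO cells, or, since those may also lack chondroitin sulfate, digest with heparinases I–III (0.1 U/mL, 1 h, 37 °C). Build the soluble-glycan term from the full curve and the surface term from this comparison.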